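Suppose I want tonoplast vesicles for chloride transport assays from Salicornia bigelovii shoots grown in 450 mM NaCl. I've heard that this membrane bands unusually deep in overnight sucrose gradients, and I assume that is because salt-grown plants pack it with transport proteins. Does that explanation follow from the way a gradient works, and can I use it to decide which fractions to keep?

Start with what moves a vesicle. Its sedimentation velocity is proportional to (ρv − ρs)/η, where ρv is its effective density, ρs is the density of the surrounding solution and η is the viscosity. It sinks until the two densities match.

For S. bigelovii shoot tonoplast spun overnight, the band lies at an estimated 1.12 g/mL, or 26–31% sucrose. A 22% solution is about 1.09 g/mL, so such a vesicle still has an excess density of roughly 0.03 g/mL there and keeps sinking. Collecting above that step therefore risks missing much of the tonoplast.

Now treat the vesicle as membrane plus contents. If the membrane occupies a volume fraction f, then ρv = fρm + (1 − f)ρi, where ρm and ρi are the membrane and interior densities. Abundant protein could raise ρm. Sucrose entering during grinding or the long spin could raise ρi, in which case another protocol might shift the band. One position cannot distinguish these possibilities, and neither is established. Salt treatment itself isn't required, because plants grown without added salt give the dense band too.

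The method that follows is to track a marker, which works under either explanation.

1. Use sucrose to match the homogenization buffer to sap osmolality, and collect microsomes at 100,000 × g. Skip carbonate and urea, since chloride transport requires sealed, active vesicles.
2. Spin the microsomes into a continuous 20–45% sucrose gradient at 100,000 × g and 4°C for 14 hours.
3. Separate twelve 2 mL fractions and obtain their densities from refractive index.
4. Probe each for V-ATPase, along with H⁺-ATPase for plasma membrane and PsbA for thylakoids.
5. Calculate each fraction's V-ATPase content as A = lane signal × fraction volume ÷ volume loaded. Its share is A/ΣA, which measures recovery where equal-protein lanes alone show only enrichment.
6. Pool the fractions under the V-ATPase peak and take those vesicles into the chloride assays.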